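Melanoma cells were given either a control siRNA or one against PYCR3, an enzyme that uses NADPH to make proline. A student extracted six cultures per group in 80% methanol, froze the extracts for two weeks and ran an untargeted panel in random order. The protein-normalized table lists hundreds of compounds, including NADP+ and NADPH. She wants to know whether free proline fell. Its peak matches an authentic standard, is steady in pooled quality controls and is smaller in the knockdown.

**Question 1. When would a table like this need fresh samples before a direction could be reported?**

It would need them if the claim concerned the NADP pool. NADP+ and NADPH break down and interconvert during generic extraction and storage. A knockdown can alter the chemistry of the extract, making the losses unequal enough to reverse the apparent change. That claim would call for a targeted assay that preserves both forms.

**Question 2. Does the student's question raise that difficulty?**

No, because she is asking about proline, which is stable through methanol extraction and two weeks in the freezer. The enzyme's use of NADPH has no bearing on how well its product survives, and her conclusion uses neither cofactor peak. The data she has are suitable.

**Question 3. How should she reach her answer?**

She should take log2 of the normalized proline areas and calculate the knockdown mean minus the control mean, with a 95% confidence interval. Raising two to those values gives the fold change and its limits. If the upper limit is below one, she reports that relative proline abundance fell.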